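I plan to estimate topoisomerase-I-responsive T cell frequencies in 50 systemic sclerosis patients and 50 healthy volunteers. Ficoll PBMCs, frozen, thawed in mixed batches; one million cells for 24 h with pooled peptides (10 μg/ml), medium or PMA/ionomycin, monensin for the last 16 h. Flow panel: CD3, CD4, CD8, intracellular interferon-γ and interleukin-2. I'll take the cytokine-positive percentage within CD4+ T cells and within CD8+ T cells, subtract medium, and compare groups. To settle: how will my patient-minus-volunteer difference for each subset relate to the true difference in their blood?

The background-subtracted difference should reflect how much more frequent peptide-responsive cells are within each subset in patients' blood.

Could different CD4:CD8 proportions create a false difference? They could if I expressed responders as a percentage of all T cells or PBMCs, but each subset is its own denominator here. For example, 200 responders among 200,000 CD4 cells and 400 among 400,000 both give 0.1%. A smaller subset gives fewer events and a noisier estimate, without shifting the percentage in either direction. Medium subtraction removes each donor's spontaneous cytokine production, and mixed thawing batches keep batch effects from lining up with diagnosis.

The direct reading therefore stands. For both CD4 and CD8 cells, my patient-minus-volunteer difference should track the true difference in the frequency of cells that make interferon-γ or interleukin-2 in response to these peptides. It should have the same direction, subject to sampling error, and may be somewhat smaller because a frozen-cell assay misses some responders in both groups.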